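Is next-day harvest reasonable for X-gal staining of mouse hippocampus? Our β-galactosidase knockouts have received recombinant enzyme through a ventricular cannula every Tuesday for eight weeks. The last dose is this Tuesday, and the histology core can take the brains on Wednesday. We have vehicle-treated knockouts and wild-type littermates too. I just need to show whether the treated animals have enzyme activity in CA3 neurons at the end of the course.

Blue neurons in an X-gal section reflect all the active enzyme those cells have taken up and not yet degraded. After a ventricular injection, that store builds slowly. In a mouse given its only dose the previous day, staining is mostly perivascular, and you would wait at least 48 hours to avoid a false negative.

Your mice, however, have been dosed weekly for eight weeks. Every dose but the last has had over a week to arrive. The enzyme is also long-lived, with a half-life of around nine days in fibroblasts, so activity should carry over between doses even if the neuronal figure differs somewhat. Your question does not depend on the final injection having reached CA3.

Keep the Wednesday slot. Stain all three groups together, use the vehicle group to set background, and compare the CA3 cell layer with the wild-type pattern, scoring vessels separately. Report the staining as the cumulative effect of the course. If the neurons are blank and the controls look right, investigate delivery, beginning with cannula placement and patency.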